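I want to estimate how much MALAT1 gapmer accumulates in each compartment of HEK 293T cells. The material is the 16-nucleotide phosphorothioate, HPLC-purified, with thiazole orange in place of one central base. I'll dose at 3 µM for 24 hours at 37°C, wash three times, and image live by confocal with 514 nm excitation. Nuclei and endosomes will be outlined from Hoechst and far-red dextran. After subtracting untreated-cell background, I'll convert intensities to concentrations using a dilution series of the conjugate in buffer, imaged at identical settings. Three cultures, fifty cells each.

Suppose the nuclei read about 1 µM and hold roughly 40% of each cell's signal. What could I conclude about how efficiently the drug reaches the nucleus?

Converting intensity to concentration assumes equal brightness per molecule in buffer and cells. Thiazole orange, however, fluoresces strongly only when its internal rotation is restrained.

Pairing with MALAT1 could therefore brighten it. Yet 1 µM in a roughly one-picolitre nucleus means about 600,000 molecules, against roughly a few thousand transcripts before knockdown. Even tenfold brightening of target-bound gapmer would explain only a few percent of the reading.

Other binding partners are far more abundant. Phosphorothioates bind extensively to cellular proteins, which, along with incidental nucleic acid contacts, can also restrain the dye. The buffer standard lacks these partners, so severalfold brightening is plausible and would inflate the concentration by the same factor. The error need not cancel in the 40% share, because nuclei and endosomes differ in binding partners and packing, and concentrated endosomal dye may self-quench.

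The result supports some nuclear arrival, assuming the conjugate remains intact, but does not measure its efficiency. The 1 µM is probably an overestimate, and 40% of fluorescence cannot be read as 40% of drug. Quantification requires a less environment-sensitive label, such as Alexa Fluor 488, checked against lysate standards and ideally against mass spectrometry of clean nuclear fractions.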